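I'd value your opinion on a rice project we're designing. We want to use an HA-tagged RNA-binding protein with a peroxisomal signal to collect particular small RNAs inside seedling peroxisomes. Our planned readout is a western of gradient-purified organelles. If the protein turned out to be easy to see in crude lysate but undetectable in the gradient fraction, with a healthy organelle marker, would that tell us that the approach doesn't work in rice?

That result would leave the question open. In Arabidopsis, targeted proteins with HA-containing tags can deliver small RNA while being abundant in total extract and barely detectable in peroxisomes, even with an antibody against the protein itself. You shouldn't assume that rice behaves the same way, but check before abandoning the construct.

Make a matching line without the targeting signal, and choose a small RNA that your protein binds and that is present in total RNA from both lines. Purify their peroxisomes in parallel and confirm similar amounts of a resident marker such as hydroxypyruvate reductase. Then probe both fractions for that RNA. This comparison matters most, because it tests delivery without relying on a visible protein band. Also run a loading series, giving the fusion blot more peroxisomal protein than the marker blot.

If a clear band emerges only with the signal, you have good evidence of targeting. If you find neither protein nor RNA, treat import as unproven. If the RNA arrives only with the signal, keep the line, however faint its band.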